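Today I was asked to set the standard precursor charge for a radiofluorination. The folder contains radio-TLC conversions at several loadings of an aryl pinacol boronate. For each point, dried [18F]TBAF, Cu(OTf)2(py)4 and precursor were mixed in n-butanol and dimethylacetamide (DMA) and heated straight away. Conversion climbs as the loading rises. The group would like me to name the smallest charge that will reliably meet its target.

A curve like this comes from varying the amount while holding one mixing order fixed, so it describes only that order. Here copper never had time with fluoride before boronate arrived. Allowing that time can about double conversion at the low end, so reading my answer off this plot could waste precursor in every future batch.

I'll rebuild the curve, starting at 7 µmol. The dried fluoride goes into 200 µL n-butanol, followed by 7 µmol copper complex in 100 µL DMA. Those get five minutes of stirring at room temperature on their own. Boronate goes in last, in 300 µL DMA, before 10–15 minutes at 110 °C, cooling, and a 1 mL water quench.

I can't assume the gain carries over, since the evidence is slim and the stirring time was never optimized. Replicates with and without the wait come first. I should also look for an ortho substituent, because this won't cure steric hindrance. Then, keeping the pre-stir, I'll step copper and boronate down together and recommend the lowest charge that stays above target.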